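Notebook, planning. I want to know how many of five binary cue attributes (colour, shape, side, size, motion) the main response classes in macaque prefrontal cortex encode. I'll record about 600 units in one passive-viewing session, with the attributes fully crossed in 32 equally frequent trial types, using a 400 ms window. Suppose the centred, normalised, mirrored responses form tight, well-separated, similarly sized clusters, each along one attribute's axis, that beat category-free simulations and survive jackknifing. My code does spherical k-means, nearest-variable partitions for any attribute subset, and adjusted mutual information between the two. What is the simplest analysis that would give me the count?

I could score all 31 nonempty attribute subsets against the k-means labels using adjusted mutual information, but first I should ask what that would add to the centroids themselves. Centring 32 condition means leaves 31 dimensions, and full crossing with equal frequencies makes the five attribute axes exactly orthogonal. An unrelated direction has a cosine of around 0.18 with any axis, whereas a centroid lying along one will be near 1. There is no close contest between correlated variables to settle.

Could noise blur that assignment? A 400 ms window holds only a few spikes per trial for many prefrontal units, so individual profiles may be rough. But 600 units over at most five axes gives something like a hundred or more per attribute, and I am already supposing tight clusters that beat the simulations and survive jackknifing. Their centroids will be far better determined than I need.

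Mirroring does affect the arithmetic. Each response appears with its negative, so one attribute produces two opposite clusters, and counting clusters would double the answer. Ignoring the sign of the alignment deals with this, and counting each axis once also protects me if k-means happens to split a cloud in two.

Might I overlook an attribute carried by a few units, or by mixed responses? Possibly, but my question concerns the main classes, and these are similarly sized, with each following a single attribute. There is no borderline small cluster or diagonal centroid to adjudicate. The subset search could even be less clear, since adding an unused axis may attract almost no units and leave the score practically tied.

I'll take the spherical k-means centroids, label each with the attribute giving the largest absolute cosine, and count the distinct labels. That should equal the number of mirrored cluster pairs. Given the supposed geometry, I am very sure this gives the count for the main response classes, and I can leave the partition and mutual information code unused.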